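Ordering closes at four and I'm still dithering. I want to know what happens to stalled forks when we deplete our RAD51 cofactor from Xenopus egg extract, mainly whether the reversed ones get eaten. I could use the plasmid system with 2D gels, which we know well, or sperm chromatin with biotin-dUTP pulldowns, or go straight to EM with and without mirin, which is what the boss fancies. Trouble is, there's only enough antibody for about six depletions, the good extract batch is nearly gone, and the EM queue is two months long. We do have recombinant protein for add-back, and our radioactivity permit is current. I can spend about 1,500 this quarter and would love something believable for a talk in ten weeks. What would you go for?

Go with the plasmid system and 2D gels. You know it, it uses little extract, and a time course can show reversed forks appearing and then disappearing. Today, order alpha-32P dATP, plus whatever you lack of aphidicolin, mirin, the DNA2 inhibitor C5, protein A beads, restriction enzymes and trimethylpsoralen. Cover both nucleases, because DNA2 can dominate degradation in this system, and hold back money for fresh label.

Pilot the stalling conditions in ordinary extract, then reserve the good batch for one depletion test and three replicates, leaving two depletions spare. Compare mock, depleted, add-back, and depleted plus each inhibitor. Label briefly, stall with aphidicolin, and sample at roughly 0, 30, 60 and 120 minutes. Crosslink the 2D samples with psoralen to limit branch migration, and run uncrosslinked aliquots on denaturing gels to measure nascent strand loss.

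If the reversed fork signal and nascent strands both decay, and add-back and an inhibitor rescue them, you have your talk. If the signal never appears even with nucleases blocked, your cofactor may be needed for reversal itself. More reversed forks with mirin wouldn't alone prove they were being eaten, because mirin also suppresses gaps behind forks and may shift forks toward reversal, though that shift is unproven.

Book EM today too, for a spare depletion with and without whichever inhibitor works. If that's mirin, check whether daughter-arm gaps fall too, and read the counts alongside your denaturing gels. That gives your boss the structural evidence without staking the talk on the queue. Switch to sperm chromatin pulldowns only if plasmids show no phenotype, since they can reveal nascent DNA loss but not fork shape.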